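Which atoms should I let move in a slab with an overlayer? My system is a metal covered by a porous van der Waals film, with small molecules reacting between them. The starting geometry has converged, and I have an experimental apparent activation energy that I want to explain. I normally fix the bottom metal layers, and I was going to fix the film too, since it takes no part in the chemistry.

Even an inert film must be able to lift, so freezing it probably overstates repulsion. Its unknown lateral position can also change barriers by many tenths of an electronvolt. Keep the adsorbates and upper metal mobile, and run two series. Free the film completely in one. In the other, fix only its starting x and y coordinates. Add reactant entry through the film to each, then solve their kinetics separately. If entry dominates, very different surface barriers may give the same apparent activation energy. If the predictions differ, quote the range.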